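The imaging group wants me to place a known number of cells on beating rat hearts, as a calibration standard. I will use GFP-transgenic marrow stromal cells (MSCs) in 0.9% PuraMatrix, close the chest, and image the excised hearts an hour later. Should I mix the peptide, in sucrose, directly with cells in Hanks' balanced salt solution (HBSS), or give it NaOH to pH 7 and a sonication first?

Dye leaking into host tissue isn't an issue, since the label is genetically encoded. My concern is that a standard must stay whole, and one route assembles its carrier ahead of time. A network built early and then disrupted probably cannot rebuild itself into a coat that withstands motion.

Here base would clump the peptide and harm the cells. Sonicating would restore survival, and the product would even stick to a slide, but little would remain on the heart at imaging. I would assign a faint signal to the full dose, so later cell counts would be overestimated.

I'll mix directly, without neutralizing. The MSCs tolerate pH 4–5 for an hour, and retention at that time is nearly complete. I need 29 µL of 2.5% stock, topped up to 40 µL with concentrated sucrose to give about 10% sucrose. With the heart exposed, I'll blend in the counted cells in 40 µL HBSS and lay the mixture down drop by drop.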